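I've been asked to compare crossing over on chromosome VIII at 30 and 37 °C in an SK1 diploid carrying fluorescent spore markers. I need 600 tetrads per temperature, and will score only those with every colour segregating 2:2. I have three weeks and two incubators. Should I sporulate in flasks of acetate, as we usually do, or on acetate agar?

The obvious worry is that lost fluorescence will pass for recombination, but the 2:2 requirement already screens for that.

What gives me pause is that one condition sits close to the most this strain can tolerate. Two methods being interchangeable in the middle of a range doesn't make them so at its end, where one may fail while the cells are still capable.

For me, that end is 37 °C. If the flasks gave almost nothing, I could easily decide that meiosis can't finish there and retreat to 34 °C or a brief pulse, abandoning the comparison I was asked for.

I couldn't deduce which method holds up, and the reason is unknown, but for SK1 the answer is established. Ten days at 37 °C gives roughly nine cells in ten sporulated by the plate procedure, and fewer than one in ten in liquid.

So I'll use agar. I'll grow three colonies overnight at 30 °C in 5 mL YPD each, resuspend each pellet in 450 µL water, and spread 150 µL per plate. On day ten I'll count four-spored asci separately, since the total includes incomplete ones, and divide 600 by their fraction of all cells to estimate how many to screen. The 30 °C controls will go on plates too.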